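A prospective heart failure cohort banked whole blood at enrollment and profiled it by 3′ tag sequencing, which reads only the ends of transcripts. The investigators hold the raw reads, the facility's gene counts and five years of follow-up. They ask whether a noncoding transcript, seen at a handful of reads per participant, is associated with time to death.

Ordinarily one count table feeds one model, which treats processing as harmless. But measured expression is signal plus processing error, x = s + e. With independent, equally variable errors, two pipelines correlate at Var(s)/[Var(s) + Var(e)]. Scarce reads can let error rival signal, pulling correlation toward one half or lower, so survival conclusions can diverge.

The error's size here is unknown. Therefore, prespecify a primary pipeline, run a second, and measure their correlation. Remove scale differences with z = (x − mean)/SD, then fit identical Cox models to identical participants. Report the agreement and both per-SD hazard ratios with intervals, whichever is significant.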